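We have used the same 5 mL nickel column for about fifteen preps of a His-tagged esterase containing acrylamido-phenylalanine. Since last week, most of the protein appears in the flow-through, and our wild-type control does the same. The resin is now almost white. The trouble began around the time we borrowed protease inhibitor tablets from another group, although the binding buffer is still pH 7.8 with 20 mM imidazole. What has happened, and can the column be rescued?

The tablets almost certainly contained EDTA, which stripped the nickel. That explains both the white resin and the failure of wild type to bind. Check the label to confirm, then recharge the column, which should recover fully.

1. Wash with 25 mL of 50 mM EDTA in 20 mM phosphate and 500 mM NaCl, pH 7.4, followed by 50 mL of water.
2. After fifteen preps, it is worth cleaning with 0.5 M NaOH for 30 minutes, if your resin allows. Rinse with buffer until the pH returns to normal, then with water, since alkali and phosphate precipitate nickel.
3. Load 5 mL of 0.1 M nickel sulfate, collecting the effluent as hazardous waste. The blue-green colour should return.
4. Wash with 25 mL each of water and elution buffer to remove loose nickel, then equilibrate with 50 mL of binding buffer.
5. Test with EDTA-free wild-type lysate. If binding stays poor despite the restored colour, replace the column.

Keep any flow-through you still have, because you can dialyse out the EDTA and reload it.

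From now on, use EDTA-free tablets or just work quickly on ice. PMSF and AEBSF, the latter common even in EDTA-free tablets, can inactivate serine esterases, so check the activity of anything you recover. Leave out DTT and mercaptoethanol too, since thiols can add to your acrylamide group.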